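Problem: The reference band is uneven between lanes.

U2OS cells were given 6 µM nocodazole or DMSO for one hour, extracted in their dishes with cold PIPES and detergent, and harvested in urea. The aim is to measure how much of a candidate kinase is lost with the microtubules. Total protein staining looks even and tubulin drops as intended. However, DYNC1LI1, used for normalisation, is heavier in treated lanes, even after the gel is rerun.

Likely cause: The extra DYNC1LI1 is probably real. During nocodazole treatment this dynein subunit moves to the nuclear envelope, stays there through extraction, and ends up in your urea sample. The nuclear gain can outweigh everything released from microtubules, so the material left after depolymerisation is not a constant baseline.

Remedy: Stop dividing by DYNC1LI1, and do not adjust loading to level it. Either would exaggerate the kinase's loss or create a false one. Recalculate against total protein, and use EML4 or MAP4 to verify that microtubule binders were released.

Confirmation: Reprobe for dynactin, BICD2 and LIS1, which tend to increase with dynein, although their shared destination is partly inferred. Stain DYNC1LI1 in intact and extracted cells from both treatments, looking for a drug-induced ring around the nucleus. Its strength may depend on the line and its cell-cycle profile.

Interpretation: Image the kinase in the same way, because its band is also a net result across all retained structures. Depletion supports microtubule association, but lack of depletion leaves the question open.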